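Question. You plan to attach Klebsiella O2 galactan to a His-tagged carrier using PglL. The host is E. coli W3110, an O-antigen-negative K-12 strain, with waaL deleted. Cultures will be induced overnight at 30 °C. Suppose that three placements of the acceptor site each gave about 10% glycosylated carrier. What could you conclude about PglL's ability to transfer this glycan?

Model answer. All three constructs are judged in one laboratory stock, which is assumed to contribute nothing. Established stocks can harbour activities that oppose the one being tested. In fission yeast, a gene that kills spores lacking it can look feeble because a related gene in the stock has become an antidote.

Here, K-12 lacks O-antigen because wbbL is disrupted, but the neighbouring genes survive. Any interference from them would depress all three results, and PglL would be wrongly blamed.

Those genes can suppress glycosylation even without waaL, so no limit on PglL has been shown. With this enzyme and glycan, removing them can raise conversion from roughly a tenth to nine tenths, although some systems work well with them present. Given a low measurement, delete wbbH through wbbL, keep wecA, and compare both hosts with identical plasmids and induction. Score the glycosylated fraction on unsaturated blots, and measure purified conjugate sugar per litre.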